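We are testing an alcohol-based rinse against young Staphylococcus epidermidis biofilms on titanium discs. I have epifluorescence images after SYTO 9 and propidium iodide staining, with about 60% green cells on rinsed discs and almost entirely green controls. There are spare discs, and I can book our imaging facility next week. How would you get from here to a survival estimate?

Your colours arise because SYTO 9 enters all cells, while propidium iodide (PI) crosses damaged membranes and replaces it on nucleic acids. However, SYTO 9 also labels the cell edge, and PI leaves that label in place. A cell apparently emptied of nucleic acids takes up no red and keeps a green outline, which your microscope shows as a healthy dot. Good controls cannot exclude this.

For now, 60% is a ceiling on survival among imaged cells, and 40% is a floor on damage. Spend your booking on the green cells.

1. Image rinsed, untreated and killed samples by structured illumination, keeping the channels separate.
2. Count PI-free green interiors (I), red interiors regardless of rim (R), and hollow green rings (H).
3. Report I/(I+R+H) as the intact fraction. If half your green cells are hollow, 60% becomes 30%.
4. Plate from spare discs, since intact cells may not grow.

Frequent red shells around green centres suggest extracellular nucleic acids and void both bounds. Reports of rims are mixed and mainly concern ethanol-treated S. aureus, so confirm them in your species.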